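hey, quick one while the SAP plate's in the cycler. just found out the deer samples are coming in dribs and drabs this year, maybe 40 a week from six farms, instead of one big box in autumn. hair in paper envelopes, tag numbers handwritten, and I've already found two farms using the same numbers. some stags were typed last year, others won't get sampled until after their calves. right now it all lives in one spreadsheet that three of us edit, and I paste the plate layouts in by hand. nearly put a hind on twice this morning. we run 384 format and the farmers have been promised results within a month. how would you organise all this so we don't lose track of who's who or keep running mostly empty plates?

I'd give every envelope your own ID on arrival and run a batch every two weeks, full or not. That's about 80 samples a run, with time for a quick repeat inside the month. Filling a plate would take nine or ten weeks.

Buy preprinted barcode labels and a cheap scanner. Label the envelope and extraction tube, and photograph the handwriting. Keep separate lists for animals, samples and plate wells, with a permanent animal ID linked to farm, tag and birth year. Shared tag numbers then stop mattering, and a resample attaches to the same deer. Load last year's stags first, checking they were typed on the same panel.

A shared spreadsheet will cope if you lock the ID columns, use a farm dropdown and have one person own each batch. Generate layouts from samples marked ready, with a COUNTIF warning on animal ID for anything already queued or typed. That would catch your hind, even in a second envelope. If you still overwrite each other, move to Airtable or similar.

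Extract weekly into 96-well plates and map each run to one quadrant of the 384, including two known DNAs and two blanks placed asymmetrically to expose a flipped plate. Empty wells use no reagent, so the chip is the main waste. Check whether your setup lets you use the remaining pads later. If not, share runs with another project or ask about outsourcing the small ones.

Type calves as they come, and keep an "awaiting sire" status. Ask each farm now for all its candidate stags, chase the missing ones, and rerun parentage after every batch. Mark assignments provisional until all candidates are in, since a typed brother can pass for the missing father. Tell farmers the month for parentage starts when both calf and stag samples arrive.

For today, add farm and lab ID columns and save a dated copy. Then post the farms prelabelled envelopes.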